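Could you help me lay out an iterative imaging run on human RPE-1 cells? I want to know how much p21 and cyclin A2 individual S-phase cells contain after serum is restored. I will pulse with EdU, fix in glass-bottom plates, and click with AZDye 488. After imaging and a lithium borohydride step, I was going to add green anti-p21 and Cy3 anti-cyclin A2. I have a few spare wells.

Use a spare well to learn whether green really clears. With paraffin sections of mouse intestine, the same EdU label stays bright despite two rounds of borohydride. Whether that holds for cultured cells is an open question, but any remainder would be read as p21 specifically in your S-phase nuclei.

Click the spare well, add a Cy3 antibody, and image it. Run your intended bleach, then return to that field with no further staining. Acquire it at both the EdU and p21 settings, since a longer exposure can reveal a remainder that looked negligible. Cy3 should vanish, and if it doesn't, make new borohydride and repeat. Your original order is acceptable if EdU-positive nuclei are down to background at the p21 settings. If they exceed nearby negative nuclei, nothing stained after the click should be green.

Unless that test clears the channel, start the main plate with p21 and cyclin A2. Image them, bleach with 1 mg/mL lithium borohydride for 15 minutes, check that no p21 signal remains, and do the EdU click last.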